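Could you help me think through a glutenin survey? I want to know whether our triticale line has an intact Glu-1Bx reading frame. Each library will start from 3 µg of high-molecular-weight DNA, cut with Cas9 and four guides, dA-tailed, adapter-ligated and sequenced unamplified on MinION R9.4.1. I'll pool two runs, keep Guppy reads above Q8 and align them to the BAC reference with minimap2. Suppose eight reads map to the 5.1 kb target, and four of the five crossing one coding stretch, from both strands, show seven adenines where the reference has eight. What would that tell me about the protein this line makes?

A nanopore reports current from roughly five bases at a time. Once a run of adenines fills that window, the current barely changes, so Guppy must infer its length largely from dwell time, which is erratic. On R9.4.1, runs of eight are frequently miscalled, usually too short.

So what would you see if the gene were intact? Quite plausibly the same thing: mostly sevens, with an occasional eight. If each read had a rough one-in-two chance of being called as seven, at least four of five would agree about a fifth of the time. Seeing both strands helps little, because the complementary thymine run has the same problem. Unamplified DNA avoids PCR slippage but leaves this bias untouched, and more coverage could simply give you a confident wrong consensus.

Reads from related glutenin genes, including Glu-1By and the rye copies, could also align to your reference. That is a smaller concern if they span the target and match its distinctive flanks, which you can check directly.

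This result would therefore tell you essentially nothing about the protein. A real deletion would shift the frame and probably truncate the subunit, but a homopolymer undercall is the likelier explanation, and I would record the site as unresolved. Amplify it with Bx-specific primers and a proofreading polymerase, then Sanger sequence both directions alongside a known intact allele. Run seed glutenins on SDS-PAGE against suitable reference lines too, to see whether a full-size Bx subunit is made.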